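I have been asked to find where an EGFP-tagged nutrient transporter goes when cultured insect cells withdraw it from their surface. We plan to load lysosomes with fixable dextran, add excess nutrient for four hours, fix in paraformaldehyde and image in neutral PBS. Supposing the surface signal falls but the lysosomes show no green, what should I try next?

The destination is walled off from the liquid I control, and material that a treatment never reaches tends to be scored as missing. Proteins aggregated on beads yield fewer identifications after cool digestion than after a hot protocol, possibly because the enzyme cannot work its way in.

My PBS may similarly be shut out, leaving EGFP dimmed by acid. Fixed endothelial cells can conceal lysosomal GFP, though acidity isn't proven responsible. In insect cells it is only a suspicion, but I could mistake hidden transporter for destroyed transporter.

Before invoking degradation or recycling, I will permeabilize at neutral pH, starting with 0.25 mg/mL saponin in PBS for 20 minutes. I will compare dextran-positive compartments in treated and untreated fixed dishes at identical settings. Masked GFP should appear only after treatment. Failing that, I will try a transporter antibody and lysosomal protease inhibitors.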